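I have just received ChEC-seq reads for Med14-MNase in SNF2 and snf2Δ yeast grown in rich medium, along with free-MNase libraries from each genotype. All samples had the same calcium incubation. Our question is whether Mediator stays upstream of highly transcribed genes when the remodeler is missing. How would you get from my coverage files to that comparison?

Losing Snf2 could alter free MNase's expression and access to DNA, so dividing by that control could invent binding changes despite equal sequencing depth.

1. Look for genotype differences in fusion and free-MNase westerns and in scaled control coverage.
2. If you find any, use transcription end sites as internal background, provided they remain accessible and unbound.
3. Within each library, score genes as log2(signal in the 500 bp before the start site / signal in the 500 bp centered on the end site).
4. Compare scores between genotypes across your gene set.
5. Show free-MNase scores separately. An equally large shift there prevents attributing the change to binding.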